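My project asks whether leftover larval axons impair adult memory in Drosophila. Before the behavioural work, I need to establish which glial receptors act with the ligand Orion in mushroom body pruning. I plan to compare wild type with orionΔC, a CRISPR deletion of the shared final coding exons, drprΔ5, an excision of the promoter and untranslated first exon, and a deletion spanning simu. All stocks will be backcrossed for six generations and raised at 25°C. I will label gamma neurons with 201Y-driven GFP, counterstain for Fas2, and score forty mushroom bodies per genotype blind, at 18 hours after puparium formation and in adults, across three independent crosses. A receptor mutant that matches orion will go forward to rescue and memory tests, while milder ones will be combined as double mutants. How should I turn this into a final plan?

My decision rule treats a mild phenotype as evidence of a partial role, which works only if each allele removes its protein. Deleting simu should do so. The orionΔC deletion affects both isoforms, and any residual function would mainly weaken my benchmark. With drprΔ5, however, the coding sequence remains, so another promoter or transcription start could still supply Draper in pupal glia. I do not know that this happens, but the deletion does not exclude it.

A little could be enough. Larval axons are normally cleared within roughly half a day, while adult scoring comes at least four days after puparium formation. If clearance scaled with receptor level, a tenth to a fifth of normal activity might finish much of the job by then. I would see a strong defect at 18 hours and a mild one in adults, infer redundancy, and spend months on double mutants. A faint remnant in a few glia could also escape a whole-brain blot.

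Sampling is less troubling. Forty mushroom bodies, even treated as twenty independent brains, give a standard error of at most about eleven percentage points, enough to separate near-complete from occasional persistence. Six backcrosses leave only around 2% of unlinked donor background, and rescue will address linked variants. Later-born neurons can carry 201Y signal, but their strong Fas2 staining and position should help distinguish them from retained gamma axons. Scoring both ages already separates delay from lasting failure.

The final plan keeps my crosses, timing and blind scoring, and adds a drpr allele that disrupts coding sequence shared by all isoforms, backcrossed and scored alongside drprΔ5. If that null matches orion in adults, Draper goes forward to glial rescue and memory tests, whatever drprΔ5 shows. Only if it is also mild will I build the simu double mutant, using the coding null.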